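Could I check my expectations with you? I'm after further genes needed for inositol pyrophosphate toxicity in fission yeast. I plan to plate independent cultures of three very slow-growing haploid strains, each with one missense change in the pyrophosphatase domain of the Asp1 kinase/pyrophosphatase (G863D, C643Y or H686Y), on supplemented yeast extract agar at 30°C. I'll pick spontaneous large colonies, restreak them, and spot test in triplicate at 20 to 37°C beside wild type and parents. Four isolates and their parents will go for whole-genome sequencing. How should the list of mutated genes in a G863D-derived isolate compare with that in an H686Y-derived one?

All three substitutions should impair the same pyrophosphatase activity and allow IP8 to accumulate. Their suppressors should therefore come from broadly the same pool: genes needed to make the signal, respond to it or produce its harmful consequences. Each independent culture, however, samples that pool separately.

One concern is escape through asp1 itself. Exact reversion requires a particular base change and should be rare. Kinase inactivation offers a much larger target, roughly a kilobase, and could account for some isolates. To defeat the screen it would have to outnumber nearly all other routes, yet precursor synthesis, RNA 3′ processing and downstream phosphate-responsive functions together offer many targets. Sequencing asp1 before choosing the four isolates cheaply removes this problem.

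The comparison also assumes that background variants cancel. The parents may differ at sites besides asp1, so comparing isolates directly, or only with the reference genome, would mix strain history with suppression. Sequencing each parent deals with this. A sick parent could acquire its own suppressor while being grown for DNA, but it would conceal the isolate's mutation only if it carried the same change. That is unlikely with independent cultures and variant-level subtraction, provided the parental stock still grows slowly. Spontaneous mutation is also rare enough that passengers should be few.

After subtraction of the respective parents, expect two very short lists, often one candidate each and perhaps a passenger or two, with each isolate retaining its original asp1 allele. The lists will most likely name different genes, although these may share a pathway. Such a difference would reflect chance sampling and would not establish allele-specific suppression. Different mutations in the same gene would be strong evidence for that gene. Confirm candidates by segregation or reconstruction, then move them into the other asp1 backgrounds, where most should also improve growth.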